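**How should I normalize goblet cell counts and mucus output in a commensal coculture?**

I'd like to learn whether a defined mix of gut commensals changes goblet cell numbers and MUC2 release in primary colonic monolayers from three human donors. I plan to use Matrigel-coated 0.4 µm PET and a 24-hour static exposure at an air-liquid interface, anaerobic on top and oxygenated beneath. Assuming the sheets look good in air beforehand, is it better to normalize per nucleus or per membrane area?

Either denominator will mislead you if the sheet falls apart, so settle the support first. Primary colonic monolayers on your membrane look healthy in air but develop damaged patches in anaerobic gas. With even the probiotic Lactobacillus rhamnosus GG, most cells are dead or detached a day later. Losses like that could pass for goblet cell depletion. An anchored collagen film on 8 µm PET keeps the sheet intact with that strain, so start there.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes, then give it an hour in 5% aqueous 3-aminopropyltriethoxysilane.
2. Wash, treat with 1% glutaraldehyde for 30 minutes, and let it air-dry.
3. Cast 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold, and gel at 37 °C for 30 minutes.
4. Remove the mold, dry for at least 5 hours at 40 °C, and rinse in water. The film is essential for confluence on this membrane.
5. Attach it to an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel.
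6. Grow cells for six days submerged and four at the aerobic interface. For all interface stages, feed Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium supplying 20 ng/mL Wnt-3a. Don't withdraw growth factors to encourage differentiation, as that lowers viability.
7. Plug the inserts in an anaerobic chamber and return them to an ordinary incubator, keeping the basal side oxygenated. A workable inoculum is 1,000 colony-forming units in 100 µL.
8. Include bacteria-free controls on the same support, which by itself raises basal IL-8 about eightfold in air.

The benefit isn't established for mixed communities or across donors. For each donor, take both supports through anaerobic culture and 24 hours with your mix. Compare live-cell coverage across the whole membrane, since scoring death among attached cells ignores everything that floated away.

Then run the study on the support that retains the living sheet, reporting goblet cells per total nuclei and MUC2 per area.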